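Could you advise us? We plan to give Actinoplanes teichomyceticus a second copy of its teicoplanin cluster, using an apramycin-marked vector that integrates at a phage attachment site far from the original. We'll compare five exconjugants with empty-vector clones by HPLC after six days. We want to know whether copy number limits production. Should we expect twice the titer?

Your addition arrives with a circumstance that the control doesn't share, namely its placement. Whenever that happens, the effects of the circumstance can pass for the effect being tested. Yeast added to cultured gut cells, for instance, raise electrical resistance as though tightening the seals between cells, possibly just by settling on top.

Your extra cluster will sit in different surroundings, where it might be more productive. The size of any gain can't be predicted, and even a neat doubling could lead you to credit copy number wrongly.

In Streptomyces, a single relocated cluster can equal two copies, or merely restore parental titer. Labs disagree, and for Actinoplanes this is only a suspicion. To settle it, delete the native cluster, confirm loss of production, and put one verified copy at your attachment site. Ferment several such clones alongside the others. If dosage explains the gain, they should resemble the empty-vector clones. If they reach the two-copy titer, moving the cluster is enough.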